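An undemanding test can miss whatever matters only under strain.

Grey mould mutants that cope poorly with reactive oxygen infect detached tomato leaves almost normally, yet falter on attached leaves of other plants. The detached tomato possibly puts up less oxidative resistance.

Related lactococcal bacteria can barely digest themselves in plain buffer at 30 °C, and so seem alike. Warming that buffer to 37 °C can separate them. Both mild tests conceal something real.

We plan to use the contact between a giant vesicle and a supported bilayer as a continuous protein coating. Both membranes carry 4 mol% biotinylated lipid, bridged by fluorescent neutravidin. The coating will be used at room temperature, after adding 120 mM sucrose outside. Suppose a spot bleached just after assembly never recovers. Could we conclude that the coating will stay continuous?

Here too, a gentle test stands in for harsher use, and may omit what drives the response.

| Case | Gentle test | Challenge | Overlooked |
|---|---|---|---|
| Mould | Detached tomato | Other hosts | Need for detoxification |
| Bacteria | 30 °C | 37 °C | Strain difference |
| Contact | Bleaching | Osmotic shock | Bond mobility |

We would therefore overrate the coating's stability. The shock opens water blisters, which stretch bonds and push them aside intact, far more forcefully than diffusion can. Crowding makes these blisters small and peripheral, but they remain dark, linker-free holes. Image lipid and linker separately from the first seconds after adding sucrose. Holes should match membrane domes, and a constant total linker signal would support displacement.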